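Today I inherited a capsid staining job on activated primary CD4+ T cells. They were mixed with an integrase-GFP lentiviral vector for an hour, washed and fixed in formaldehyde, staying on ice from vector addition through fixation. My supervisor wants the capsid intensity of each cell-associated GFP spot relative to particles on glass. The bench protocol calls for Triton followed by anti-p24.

These cells stayed on ice, so the particles are bound at the surface and haven't fused. Capsid masking arises in the nucleus, where CPSF6 coats it. For nuclear complexes in these T cells, I would need PF74 on live cells plus methanol after fixation, but nothing here has traveled that far.

The bench protocol is therefore right. I'll permeabilize with Triton, which also opens the viral envelope, then block and stain. I'll outline spots in three dimensions using GFP and divide each one's mean p24 intensity by the average for identically stained particles on glass.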